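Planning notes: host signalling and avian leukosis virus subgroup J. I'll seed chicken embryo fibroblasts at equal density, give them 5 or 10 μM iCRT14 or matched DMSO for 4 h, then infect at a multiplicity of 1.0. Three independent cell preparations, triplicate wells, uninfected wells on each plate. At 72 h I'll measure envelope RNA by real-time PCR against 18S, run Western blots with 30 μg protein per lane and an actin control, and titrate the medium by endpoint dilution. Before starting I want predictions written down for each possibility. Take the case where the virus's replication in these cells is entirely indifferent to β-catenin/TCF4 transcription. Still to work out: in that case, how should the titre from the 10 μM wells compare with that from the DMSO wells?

What does a titre comparison silently rely on? It needs similar numbers of healthy producer cells, because titre is measured per volume, while my 18S and protein normalisations largely hide cell loss. iCRT14 was characterised mainly in reporter lines and cancer cells, where Wnt-dependent growth makes it cytostatic. My cells are primary fibroblasts growing in serum, and a retrovirus does best in dividing cells, so I should ask whether slower growth or toxicity could lower the yield by itself.

How much would it take? Endpoint dilution resolves roughly threefold differences, so I'd need to lose around two thirds of the productive capacity. These cells have serum mitogens to drive them, 10 μM is a moderate dose, and the exposure I've specified is only four hours. Controls will also approach confluence, allowing slightly delayed cultures to catch up, and a multiplicity of 1.0 infects roughly 60% of cells initially, limiting dependence on repeated spread. A small deficit is plausible, but a threefold one seems unlikely. Leaving the drug on for 72 hours would raise that risk, so I'll record the exposure explicitly and count viable cells in treated uninfected wells.

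Could carried-over drug suppress the titration itself? It would be diluted far below active concentrations at the endpoint, so I can dismiss that.

My prediction for an indifferent virus is therefore about the same titre at 10 μM as with DMSO, within roughly half a log, and perhaps slightly lower. A fall approaching tenfold with comparable viable cell counts would contradict that prediction.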